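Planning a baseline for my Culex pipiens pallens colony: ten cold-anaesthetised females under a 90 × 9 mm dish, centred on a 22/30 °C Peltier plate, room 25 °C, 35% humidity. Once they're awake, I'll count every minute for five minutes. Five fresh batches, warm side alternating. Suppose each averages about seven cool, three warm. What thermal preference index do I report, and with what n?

Taking the index as (number on warm − number on cool) / total, each batch gives (3 − 7) / 10 = −0.4, on a scale from −1 for all cool to +1 for all warm. The five counts within a batch follow the same animals, and females sharing a dish can disturb one another, so each batch contributes one averaged value. That makes n = 5.

Could they simply favour one side of the apparatus, perhaps because of the light or where the observer stands? A fixed attraction would hold them on the same physical side when the temperatures were swapped, so the index would change sign between batches. Here the warm side alternates and every batch still puts about seven on the cool half, which means that the mosquitoes are following the temperature. Five batches do leave a three-to-two split of orientations, but only a fifth of any side effect survives in the mean, and the agreement between orientations shows there is little to begin with.

Report a thermal preference index of about −0.4, with n = 5 independent batches of ten females (50 in total), and give the standard deviation or confidence interval calculated from the five batch means. State the sign convention, and describe the baseline as a preference for 22 °C over 30 °C at 25 °C ambient and 35% humidity.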